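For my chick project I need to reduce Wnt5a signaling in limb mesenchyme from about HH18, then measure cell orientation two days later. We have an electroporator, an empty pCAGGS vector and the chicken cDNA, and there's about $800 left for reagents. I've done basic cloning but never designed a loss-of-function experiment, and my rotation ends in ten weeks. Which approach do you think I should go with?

I'd make a C-terminally truncated, dominant-negative Wnt5a in pCAGGS. It's cheap, and a secreted inhibitor helps offset mosaic electroporation.

1. In weeks 1 to 3, copy a published truncation by PCR and sequence it. Unless it's validated in chick, also make two nearby truncations, one about 12 residues shorter, since the best endpoint may differ between species. Practice electroporating with borrowed pCAGGS-GFP meanwhile.
2. In weeks 4 and 5, inject the mesenchyme with 2 to 3 µg/µl construct plus 0.5 µg/µl GFP, titrating voltage from your lab's limb settings. Blot dissected green tissue and choose a construct that accumulates well and reduces Dvl2 phosphorylation, since overactivation can also disturb orientation.
3. In weeks 6 to 9, score Golgi orientation blind against empty-vector controls, aiming for eight to ten embryos each. Treat embryos as your replicates.

The construct may inhibit other Wnts, so choose CRISPR if specificity matters most and you can borrow validated guides. If cloning stalls, Wnt-C59 beads are quick, although they block Wnt secretion generally.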